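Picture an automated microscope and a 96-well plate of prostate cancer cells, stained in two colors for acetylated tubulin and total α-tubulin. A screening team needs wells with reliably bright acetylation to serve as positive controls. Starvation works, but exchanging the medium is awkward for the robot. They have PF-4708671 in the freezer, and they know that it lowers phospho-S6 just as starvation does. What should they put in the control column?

Most of you would dispense the drug, but expect those wells to get dimmer. Starvation strips phosphate from S6K1 at Thr389, whereas PF-4708671 blocks catalysis while phosphate accumulates there. Acetylation may depend on the dephosphorylated protein, so the compound can act like losing S6K1 even though the protein remains. Keep starvation as your positive control. The mechanism is unproven and the drug evidence is limited, so check a pilot plate: divide acetylated by total tubulin intensity, normalize to vehicle, and blot parallel wells for phospho-Thr389 and phospho-S6.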